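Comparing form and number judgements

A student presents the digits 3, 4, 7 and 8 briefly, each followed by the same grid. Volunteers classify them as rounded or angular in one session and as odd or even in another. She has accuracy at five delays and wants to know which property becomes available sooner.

She should first equalise each digit's detectability. If the grid hides 4 and 7 best, seeing nothing signals "angular" but says nothing about parity, creating a spurious shape advantage that calibrating average accuracy leaves intact. She should run a present/absent pilot with half the trials blank, calculate d′ = z(hit rate) − z(false-alarm rate) per digit and observer, and compare digits at intermediate delays. She then adjusts individual contrasts until detection is similar and uses those settings for both judgements. Because this remedy is little tested, she should recheck detection during the experiment.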